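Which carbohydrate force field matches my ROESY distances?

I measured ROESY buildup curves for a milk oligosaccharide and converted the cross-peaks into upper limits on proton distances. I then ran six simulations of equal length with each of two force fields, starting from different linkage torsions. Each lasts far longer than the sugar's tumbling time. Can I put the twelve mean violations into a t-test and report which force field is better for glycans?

A ROESY cross-peak, like an NOE, reports on the whole population of conformers, with close contacts contributing most. Two peaks can come from different linkage conformations, so a run that stays in one may fail a limit that the full ensemble meets.

Combine your six runs first. For each proton pair, average distance^−6 over all their frames and take the −1/6 power. Subtract the limit, set negative values to zero and average over all pairs. You now have one score per force field.

Look at the biggest misses next. Sugar resonances overlap heavily, and one misassigned residue can change which force field leads. If the spectra justify a correction, rescore both and show both versions. Also repeat the calculation with each run removed.

A claim about glycans needs many different glycans, because your replicates contain no molecule-to-molecule variation. Include other observables, such as J-couplings, which may disagree, and fit a mixed-effects model with force field fixed and glycan random. I cannot say how large the differences will be for sugars, so check their spread across your molecules before ranking anything.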